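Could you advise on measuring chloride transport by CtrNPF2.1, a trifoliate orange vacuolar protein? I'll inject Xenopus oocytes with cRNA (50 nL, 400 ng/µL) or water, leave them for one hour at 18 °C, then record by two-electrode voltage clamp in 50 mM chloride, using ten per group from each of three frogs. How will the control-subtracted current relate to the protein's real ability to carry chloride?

Imagine we finish with healthy oocytes, quiet water controls and no difference between groups, although the protein really carries chloride. What could those controls have missed? They tell us nothing about whether any transporter reached the surface.

Let's work back to the incubation. We inject 20 ng of cRNA, which is a normal dose, but wait only one hour at 18 °C. The RNA must spread through a cell about a millimetre wide and be translated, and the protein must fold and travel through the endoplasmic reticulum and Golgi. Useful surface expression usually takes one to three days. Transporters carry little current per molecule, so we need a great many copies, and after an hour we'll have almost none in place.

We might also worry that a vacuolar protein will stay in internal membranes. That is possible, but oocytes have no plant vacuole, and overexpressed tonoplast proteins often reach their surface in measurable amounts. It becomes a question only once we've allowed time for expression, since even a perfectly targeted protein would look silent here.

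So we should expect a control-subtracted current near zero, whatever the protein's real ability to carry chloride. We should instead incubate for two to three days at 18 °C, confirm surface localisation with a tagged construct or biotinylation, and compare currents in chloride and gluconate against matched water controls, using an agar bridge for the bath reference. A chloride-dependent difference would then support transport, although its size wouldn't directly give the rate in the vacuole.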